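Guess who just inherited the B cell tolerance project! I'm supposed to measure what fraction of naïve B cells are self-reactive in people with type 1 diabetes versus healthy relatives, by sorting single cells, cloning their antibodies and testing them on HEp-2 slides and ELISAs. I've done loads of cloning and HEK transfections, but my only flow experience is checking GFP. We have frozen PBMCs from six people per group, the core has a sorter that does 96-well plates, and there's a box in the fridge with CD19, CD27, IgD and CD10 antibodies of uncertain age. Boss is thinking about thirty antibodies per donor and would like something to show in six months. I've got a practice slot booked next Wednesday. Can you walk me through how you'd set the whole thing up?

I'd follow Tiller and colleagues' 2008 protocol and aim for three donors per group by six months, since 360 antibodies is nearer a year's work. Take one practice donor through everything first.

Before Wednesday, have the core check your fluorochromes, and titrate the old antibodies on spare PBMCs. Add viability dye, CD21 and a CD3/CD14 dump. Bring single stains and fluorescence-minus-one controls for CD27 and CD10. Gate live, dump-negative singlets that are CD19+ IgD+ CD27− CD10− CD21+, because transitional and CD21-low cells inflate autoreactivity.

Sort two plates per donor in single-cell mode into 4 µL of lysis buffer with RNase inhibitor, leaving some wells cell-free. Check plate alignment first, then spin and freeze immediately. Nested RT-PCR should yield roughly 30 to 60% paired chains. Sequence to confirm they're unmutated, since CD27-dim memory cells can pass both the gate and a purity check. They're usually few in a sort, but the share is uncertain and may vary with disease, so tally clearly mutated clones per donor and set them aside. Express the rest as IgG1 in HEK cells. Gene synthesis saves time if affordable.

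Test purified antibodies blinded, at 50 to 100 µg/mL on HEp-2 slides and from 1 µg/mL on dsDNA, insulin and LPS ELISAs, with ED38 as a positive control and mGO53 as a negative. Healthy naïve cells run around 20% HEp-2 reactive and 5 to 10% polyreactive.

Compare percentages per donor, and genotype everyone for PTPN22 R620W, since healthy carriers also have more autoreactive naïve cells and could blur your comparison.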